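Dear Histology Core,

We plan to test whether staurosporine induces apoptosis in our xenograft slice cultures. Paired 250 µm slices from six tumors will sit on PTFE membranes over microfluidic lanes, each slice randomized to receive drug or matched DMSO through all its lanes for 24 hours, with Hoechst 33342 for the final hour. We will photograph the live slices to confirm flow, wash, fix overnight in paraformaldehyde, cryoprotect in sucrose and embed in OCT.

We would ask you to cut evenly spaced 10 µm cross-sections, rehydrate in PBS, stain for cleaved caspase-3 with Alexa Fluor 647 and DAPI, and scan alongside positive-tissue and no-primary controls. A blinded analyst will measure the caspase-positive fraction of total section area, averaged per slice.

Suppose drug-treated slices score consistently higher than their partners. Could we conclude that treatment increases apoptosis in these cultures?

Thank you for setting out the design. The cells in these slices will experience cutting injury, a day on a membrane, and gradients of oxygen and nutrients, all of which can trigger apoptosis without drug. However, their partners come from the same tumor and undergo the same handling, flow and solvent exposure. Those stresses should raise the baseline without producing a consistent difference between randomized slices.

Staurosporine will arrive from below, so cells directly over a lane will receive more than those farther away. That would matter if we had to match individual lanes to different treatments, especially because DAPI would obscure the Hoechst marks. Here, each slice receives one treatment, flow is documented before fixation, and evenly spaced sections are scored in full. Losing the lane marks therefore costs nothing essential, and including poorly exposed tissue would mainly dilute an effect. The hour of Hoechst is shared by both groups and is unlikely to create one.

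Cells that die early may lose cleaved caspase-3 or detach during washing, but that would also tend to shrink the difference. Fixative should penetrate slices this thin readily, leaving little opportunity for new apoptosis after collection, and the fixed antigen should remain through sucrose, OCT and PBS. Drug-induced shrinkage could alter the area denominator, although the positive cells shrink too, making it an unlikely explanation for a clear increase. Dying tissue can autofluoresce or bind antibodies nonspecifically, but far-red detection and your no-primary controls address much of that risk. Cleaved caspase-3 is also an appropriate marker for the death pathway staurosporine is expected to engage.

I would go ahead as planned. If treated slices consistently score higher, I would be quite confident that treatment increases apoptosis in these cultures, with little risk that processing created the result. The measurement describes caspase-positive tissue area at 24 hours, so it may understate cumulative death, but it supports the conclusion you propose.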